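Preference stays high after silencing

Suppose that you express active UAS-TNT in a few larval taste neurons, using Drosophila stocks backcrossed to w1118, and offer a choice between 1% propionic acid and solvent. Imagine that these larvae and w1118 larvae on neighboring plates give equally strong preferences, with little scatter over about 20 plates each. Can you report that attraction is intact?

Yes, you can. The reading that calls for care in this assay is a drop in preference. With TNT stocks on w1118 at 1% propionic acid, genetic controls can be less attracted than the background strain despite backcrossing. A drop can therefore be assigned to silencing only when the controls are clearly attracted and the silenced larvae score below both the active line without a driver and the driver with inactive TNT.

Here, however, the silenced larvae match the background strain in the same sessions. There is no loss whose cause needs sorting out, so you have no reason to raise the concentration or set up further crosses to explain one.

Analyze the plates as usual. For each, subtract the solvent-zone count from the odor-zone count and divide by the total in both zones. Show the two genotypes together, with their difference and its confidence interval. Name the concentration, because other doses may draw on other pathways. Report that attraction to 1% propionic acid remains intact when this driver expresses active TNT.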